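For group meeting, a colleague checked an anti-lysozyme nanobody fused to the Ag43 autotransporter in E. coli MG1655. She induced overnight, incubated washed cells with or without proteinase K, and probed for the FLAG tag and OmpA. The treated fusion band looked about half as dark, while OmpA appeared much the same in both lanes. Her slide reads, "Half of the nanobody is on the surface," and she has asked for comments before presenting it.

Reprobe the same samples for soluble periplasmic SurA, and compare its treated-to-mock ratio with the fusion's. A troublesome fusion can open the envelope enough for SurA to drop by nearly half while OmpA is largely spared, so this blot could look the same with no nanobody outside. Claim exposure only if the fusion's loss clearly exceeds SurA's across replicates, and back it up by staining unpermeabilized cells beside surface and periplasmic controls. Matching losses mean display was not demonstrated. Meanwhile, the slide should read, "Surface exposure undetermined."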